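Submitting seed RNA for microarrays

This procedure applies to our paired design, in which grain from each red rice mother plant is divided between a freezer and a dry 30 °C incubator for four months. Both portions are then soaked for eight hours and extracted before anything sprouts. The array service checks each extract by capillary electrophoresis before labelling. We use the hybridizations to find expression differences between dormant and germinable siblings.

Warm, dry storage can lower a seed's RNA Integrity Number (RIN) by roughly two units without reducing germination, and a short soak leaves that deficit in place.

1. Extract a few pairs together first, because the evidence is limited. Anticipate 8 to 9 from frozen portions and 6 to 7 from incubated ones.
2. Book one labelling protocol that tolerates RIN 6 for everything, since requiring 7 could break every pair.
3. Keep consistently lower extracts when their partners are intact, as repeating them is unlikely to help.
4. Record RIN as confounded with dormancy. Pairing cannot separate them, and statistical correction may erase true differences.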